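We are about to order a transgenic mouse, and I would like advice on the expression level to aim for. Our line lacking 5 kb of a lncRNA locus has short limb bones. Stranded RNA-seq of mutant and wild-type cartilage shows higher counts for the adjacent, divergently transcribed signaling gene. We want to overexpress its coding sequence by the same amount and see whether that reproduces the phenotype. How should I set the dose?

Matching that fold change could give you a mouse overproducing a protein that never rose in your mutant. Deletions can remove terminators on either strand while sparing unannotated promoters, sending possibly untranslated RNA through even a divergent neighbor.

Before ordering, plot uniquely mapped cartilage reads by strand across both flanking genes in both genotypes, magnifying weak intergenic signal. Look for RNA that normally ends within the deleted segment but now reaches your gene, and confirm it by strand-specific RT-PCR. If it exists, choose a dose only after showing that normally initiated mRNA or protein has increased.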